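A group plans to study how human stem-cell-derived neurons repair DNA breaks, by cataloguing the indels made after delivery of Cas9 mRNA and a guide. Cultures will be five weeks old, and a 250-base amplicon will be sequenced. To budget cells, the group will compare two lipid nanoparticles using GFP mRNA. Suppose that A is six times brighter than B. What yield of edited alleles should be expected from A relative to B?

Begin by asking what changes between the calibration and the experiment. The cells and carriers stay, but the material carried is replaced. A calibration survives such a replacement only if all carriers respond to it alike. When carrier and material interact, each pairing has its own efficiency.

A tempting answer is "somewhat under sixfold, because editing saturates". Saturation can narrow a lead but never reverse it, so this answer quietly assumes that A stays ahead. Yet GFP requires just one short transcript, and cutting requires a much longer one together with a small guide. If B handles that pair better, the group will overestimate its yield from A and collect too few edited alleles to describe rare repair products.

The correct answer is that the ratio is undetermined and may be below one. In human neurons, the effect of cargo can outweigh a large reporter advantage. Packaging, protection or release is probably responsible, although the cause is unproven and the evidence limited.

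The budget should come from an editing pilot. Load A and B with Cas9 mRNA and the same chemically modified guide at a 1:1 mass ratio. Apply 125 ng total RNA per 20,000 cells in 100 µL, and a lower dose, to at least three wells each. Sequence at about two weeks and divide A's mean indel fraction by B's at each dose. Select on that ratio and cell survival, then verify with a fresh preparation and differentiation.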